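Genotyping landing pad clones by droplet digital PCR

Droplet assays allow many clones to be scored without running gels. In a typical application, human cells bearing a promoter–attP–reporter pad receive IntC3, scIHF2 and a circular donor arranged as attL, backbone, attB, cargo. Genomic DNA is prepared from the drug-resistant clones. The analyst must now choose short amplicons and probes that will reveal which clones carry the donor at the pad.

Design the main assays from a map in which the donor opens at attL and enters whole. Given both sites, IntC3 favors attL over attB, yielding promoter, attP, backbone, attB, cargo, attL, reporter. Amplicons should therefore span the promoter–backbone and cargo–reporter boundaries. A conventional probe for attR would score these clones as empty, since none forms. Alongside them, run promoter–cargo and backbone–reporter assays to distinguish attB entry and backbone-free insertion. Support for the preference comes from a single locus and cell line, so confirm your assignments by sequencing both junctions.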